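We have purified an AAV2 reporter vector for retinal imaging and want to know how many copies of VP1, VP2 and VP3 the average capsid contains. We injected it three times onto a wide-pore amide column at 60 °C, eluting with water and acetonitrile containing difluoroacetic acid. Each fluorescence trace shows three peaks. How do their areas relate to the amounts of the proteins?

Rerun near 25 °C before converting any areas. Partitioning into the column's water layer is considered exothermic, so heat weakens retention, and VP1 overlaps VP2. If integration transfers area x from VP1 to VP2, their ratio becomes (A₁ − x)/(A₂ + x). At 60 °C, this can roughly halve the ratio and reverse the ranking. Because x recurs in every injection, replicates still agree, and three peaks can remain visible. Cooling shrinks x by improving separation. The evidence is limited, so confirm that your VP1/VP2 valley approaches baseline.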